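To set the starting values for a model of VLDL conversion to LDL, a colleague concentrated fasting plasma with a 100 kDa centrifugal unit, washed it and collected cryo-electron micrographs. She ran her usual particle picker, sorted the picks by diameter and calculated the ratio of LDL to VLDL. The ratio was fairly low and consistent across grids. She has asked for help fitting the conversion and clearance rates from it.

Replace that ratio with NMR particle measurements on untreated plasma before fitting anything. Protein remaining after the washes obscures LDL, so even sound grids reveal VLDL and occasional small vesicles but only putative LDL. Every grid shares this bias, which could make conversion look slow or LDL clearance fast. Repeating the work with a 35 nm size exclusion column would remove the background while depleting LDL. The missed fraction is unknown, although imaging equal LDL spikes in buffer and retentate can reveal masking. Adhesion to carbon also prevents treating these counts as concentrations.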